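A polymer chemist would assume that poly(lactic acid) crystallising below 100 °C takes its disordered form, as the pure material does. With enough polyethylene glycol added, the ordered form grows instead, and the customary calculation overstates crystallinity.

Someone timing DNA strand exchange would likewise trust familiar rates. With peptide nucleic acid holding the outgoing strand, those predictions are roughly tenfold too fast, probably partly because stronger pairs must break. Each rule carries its original material's properties with it.

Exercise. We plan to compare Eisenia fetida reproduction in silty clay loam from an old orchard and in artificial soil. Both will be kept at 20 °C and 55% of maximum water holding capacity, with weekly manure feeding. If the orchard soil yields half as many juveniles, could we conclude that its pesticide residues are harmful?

Solution. One setting serves two materials, and will make the unfamiliar one seem more like the original than it is. The percentage, like the crystallisation temperature, changes meaning with composition. Fine pores grip water, so this loam will be much drier to a worm, and drought could be blamed on residues.

The conclusion therefore doesn't follow. Match the soils by suction, at about −40 hPa (pF 1.6). Such a loam can sit near −1,600 hPa even at 60% of capacity. Measure its water retention curve and wet it to the target, expecting around 75%, before repeating the comparison.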